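Two cell lines with matching toxicity ratios look equally hardy, and I'd have read them that way. But the denominator, cells expressing just a fluorescent tag, can itself fall in a line with poor protein quality control, probably through expression stress. The division hides the vulnerability.

I also read about immune cells in collagen droplets. With attractant added evenly, they can still creep outward, possibly because the gel takes some up. Deducting that movement discounts true chemotaxis. Both references lean the way the test does.

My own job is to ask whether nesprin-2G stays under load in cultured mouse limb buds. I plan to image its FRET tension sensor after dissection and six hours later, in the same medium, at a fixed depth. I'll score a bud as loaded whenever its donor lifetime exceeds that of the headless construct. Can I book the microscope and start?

My threshold comes from a manipulated sample whose neutrality I've assumed. If it sits too high, true positives will fall beneath it. The headless protein stands where the tag and the even attractant stood, though I only claim a shared pattern. In this tissue it can read longer than the sensor, so I could score every bud as slack, even fresh ones.

Unlike the droplet people, I can't just omit the stimulus, since untouched tissue is already pulling. Instead I'll include Rho-kinase inhibitor and vehicle at both times, and take shortening of the sensor's lifetime as evidence of load. I'll keep headless buds to compare means, localisation and regional stability, and add donor-only buds for zero FRET. For each nucleus, I'll fix the fast lifetime at its whole-field value, treat it as probable autofluorescence, and report only the slower one.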